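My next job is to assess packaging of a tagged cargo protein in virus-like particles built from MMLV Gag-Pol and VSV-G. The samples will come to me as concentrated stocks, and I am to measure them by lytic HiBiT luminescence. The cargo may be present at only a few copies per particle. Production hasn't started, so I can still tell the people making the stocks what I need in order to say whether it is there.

What catches my attention is scarce cargo in concentrated stocks. Such stocks give lytic signal even when untagged, around 1% of what tagged VSV-G gives, and that might swamp my cargo. Buffer won't show it. I'll request replicate untagged preparations, made and concentrated alongside the tagged ones, and compare equal volumes at the same dilution, with buffer beside them. A negligible untagged reading lets me continue as usual. A substantial one becomes my baseline: I'll claim only signals clearly beyond its spread, confirmed by another method, and list the rest as not detected above untagged background.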